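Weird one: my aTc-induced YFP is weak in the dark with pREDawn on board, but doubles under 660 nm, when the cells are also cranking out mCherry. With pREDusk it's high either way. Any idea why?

My best bet is lambda cI, which pREDawn makes in the dark and shuts off under red light. High cI can lower expression even from a circuit with no designed cI target. pREDusk has no cI, so YFP stays high. Burden from mCherry would push YFP the other way.

Check the YFP plasmid for lambda operators, since some tet promoters are lambda hybrids (standard PLtetO-1 has had them replaced). If you find any, swap to a plain tetA promoter.

If there are none, it could be off-target binding or something indirect. Degradation-tagged cI could compete for proteases and stabilise a tagged TetR, or simply burden the cells. Titrate aTc in dark and red while following growth. Rescue at higher aTc points to TetR, while slower dark growth suggests burden. To confirm cI is responsible, delete it from pREDawn, which should restore YFP in the dark. For independent control, use pREDusk if you can accept the reversed switching and possibly lower output.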